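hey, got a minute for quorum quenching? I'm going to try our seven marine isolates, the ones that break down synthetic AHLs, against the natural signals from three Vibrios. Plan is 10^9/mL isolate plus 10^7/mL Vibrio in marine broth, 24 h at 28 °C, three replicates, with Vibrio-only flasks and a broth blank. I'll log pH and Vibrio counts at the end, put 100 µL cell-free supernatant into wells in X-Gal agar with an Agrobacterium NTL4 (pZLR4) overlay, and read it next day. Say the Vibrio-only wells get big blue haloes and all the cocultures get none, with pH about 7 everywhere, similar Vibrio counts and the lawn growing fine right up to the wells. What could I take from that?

The cocultures differ from the Vibrio-only flasks in carrying a large second population, which could change Vibrio growth, the medium or the biosensor's response. The usual false positives are covered. Similar Vibrio counts argue against a shortage of producers. Alkaline conditions open the AHL lactone ring without any enzyme, but at about pH 7 this is slow and similar across flasks, and the large control haloes show that signal survives it. A healthy lawn up to the wells argues against toxicity to the reporter.

The isolates might make AHLs of their own, which NTL4 could not distinguish from those of Vibrio. That would add blue colour and conceal degradation, however. It cannot create a blank well, and since every coculture is blank, it has not affected this result.

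A remaining difference is that the isolates could release something that blocks the reporter without harming growth, or that suppresses AHL synthesis in Vibrio. Either effect would have to be nearly complete for all seven isolates, against a very sensitive sensor and, in the case of synthesis, in three different Vibrios. These isolates are already known to break down AHLs and are present at 10^9 cells/mL for 24 hours, so degradation is much the simpler explanation. Spiking filtered, heated coculture supernatant with synthetic AHL would be an easy check on reporter interference.

The reasonable conclusion is that all seven isolates reduce the NTL4-detectable AHLs of all three Vibrios to below detection under these conditions, most likely by degrading them, without appreciably reducing Vibrio numbers. This does not extend to signals the sensor misses, such as AI-2, CAI-1 or very short-chain AHLs, and it does not yet show reduced virulence or activity at lower isolate densities. Acidifying the supernatants to about pH 2, then neutralizing and retesting, would be a useful next step, because restored haloes would point to a lactonase.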